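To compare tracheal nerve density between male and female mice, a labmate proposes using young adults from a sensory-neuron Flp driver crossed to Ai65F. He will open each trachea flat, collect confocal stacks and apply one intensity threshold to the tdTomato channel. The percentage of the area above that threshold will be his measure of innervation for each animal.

Add reporter-only tracheas of both sexes, matched for Ai65F copies and imaging settings, plus wild-type tissue for autofluorescence. Many tracheal vessels make tdTomato without Flp, and a threshold would count them as nerve. They show up consistently, but how much area they add is undetermined. Use the controls to recognize and mask them. Also check the driver gene's transcripts in red and dark neurons of the supplying ganglia, since coverage varies sharply between ganglia with TRPA1-FlpO and might with his driver. He should compare only Flp-dependent fibers, calling the result labeled-fiber density until coverage is verified.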